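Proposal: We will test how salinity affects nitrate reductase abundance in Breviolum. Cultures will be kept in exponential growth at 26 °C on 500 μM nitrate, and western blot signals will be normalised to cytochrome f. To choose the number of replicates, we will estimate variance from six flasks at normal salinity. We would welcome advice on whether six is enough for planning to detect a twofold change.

Review: Your calculation assumes that cells which depend on an enzyme contain enough of it to quantify. Under unchanging conditions that can be false, possibly because very little enzyme is needed to sustain growth. When a signal lies at the detection limit, much of its scatter comes from background subtraction, and says little about the biology.

Your six flasks are likely to be in that position. They could lead you to budget for a huge experiment, and still miss a salinity effect, since halving an invisible band changes nothing that you can measure.

Breviolum maintained on plentiful nitrate gives faint, erratic or absent nitrate reductase bands, even when the blot works and the cells are using nitrate. I would therefore estimate variance from induced cells, and reword the aim as the effect of salinity on induction.

Transfer the six cultures to nitrogen-free medium for four days, and sample the baseline. Split each among 500 μM nitrate, 500 μM ammonium and no nitrogen, under about 150 μmol photons per square metre per second. Harvest at three and six hours and process promptly, because the band disappears within six hours of nitrate removal. Then calculate replication from the normalised signals of the nitrate portions, counting each parent culture once.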